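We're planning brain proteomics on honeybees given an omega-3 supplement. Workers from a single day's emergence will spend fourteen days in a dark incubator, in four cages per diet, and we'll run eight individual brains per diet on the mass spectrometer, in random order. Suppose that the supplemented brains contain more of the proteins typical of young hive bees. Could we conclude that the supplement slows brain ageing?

That reading requires the two sets of animals to have been equally far along in life, but for the diet. Equal age doesn't ensure it. When a cohort contains quick and slow developers, a small draw can favour either, and the resulting gap looks just like something you caused.

With eight brains a side, a few extra slow developers among the supplemented bees could give you that youthful profile from a useless supplement.

Caged workers of identical age sort into nurse-like and forager-like states by day 8, with no need for light or flight. Their brain RNA differs extensively. I suspect that the proteins follow, though I can't tell you how strongly.

To find out, collect a larger random sample and assign each bee a state from her cuticular hydrocarbons, using hive nurses and pollen foragers as references. Back this up with weights and hypopharyngeal gland scores. If diet leaves the proportions alone, choose brains with states balanced, and see whether your proteins follow diet within each state. If diet changes the proportions, that is itself an effect on maturation, so choose randomly and report the protein differences both before and after adjusting for state.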